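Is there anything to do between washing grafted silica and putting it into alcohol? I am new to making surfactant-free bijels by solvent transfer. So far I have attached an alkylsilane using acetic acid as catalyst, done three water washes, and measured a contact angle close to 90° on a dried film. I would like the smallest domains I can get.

Yes, raise the dispersion to a measured pH of 7–8 with 0.1 M NaOH while it is still in water, without overshooting, and then exchange it into alcohol. Yours is probably near pH 3 despite the washing. The added ionization carries over and typically makes domains about an order of magnitude finer. Neither wetting nor adsorption arguments would tell you this, as the angle changes little and charge barriers predict coarsening. The mechanism remains unsettled, so cast a few combinations of pH and grafting level and compare their interiors by confocal microscopy.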